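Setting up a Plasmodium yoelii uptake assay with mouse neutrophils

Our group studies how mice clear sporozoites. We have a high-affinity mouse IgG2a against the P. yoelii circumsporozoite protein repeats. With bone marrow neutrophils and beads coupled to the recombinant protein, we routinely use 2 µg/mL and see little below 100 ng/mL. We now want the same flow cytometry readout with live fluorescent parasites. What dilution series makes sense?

Most people keep the bead doses, or raise them to offset antigen shedding, but that probably overshoots and risks direct killing. Potent antibodies can opsonize live sporozoites at concentrations tens of times below the bead detection floor.

Make that floor your approximate ceiling. Run six fivefold dilutions from 125 to 0.04 ng/mL, putting 5 and 1 ng/mL in the middle.

The supporting evidence is slim and concerns human IgG1, so pilot your mouse system against antibody-free wells. Uniformly high uptake means you should dilute further. If uptake keeps rising at 125 ng/mL, add higher doses with viability checks.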